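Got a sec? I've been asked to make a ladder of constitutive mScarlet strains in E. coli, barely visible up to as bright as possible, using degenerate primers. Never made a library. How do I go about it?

I'd randomize a strong constitutive promoter by whole-plasmid PCR, then pick colonies spanning the brightness range. Allow about two weeks.

1. Start with a p15A plasmid carrying J23119 or J23100, a strong RBS, mScarlet and a terminator.
2. Design back-to-back primers with about 20 annealing bases each and tails that replace the promoter. Make four to six positions across the −35 and −10 boxes degenerate, keeping the original base as an option. Randomizing everything gives mostly dead promoters.
3. Run 25 cycles with a high-fidelity polymerase and 1 ng of template, and check for one band.
4. Digest the template with DpnI, clean up, phosphorylate and ligate.
5. Transform and plate several dilutions, aiming for a few thousand colonies. A no-ligase control reveals template carryover.
6. Pick 96 to 192 colonies under green or blue light, including faint and small ones. Another day in the fridge helps the color develop.
7. Measure fluorescence per OD700, since mScarlet can distort OD600. Use roughly 560 nm excitation and 605 nm emission, with nonfluorescent cells as background.
8. Choose about eight clones at twofold to threefold steps, then restreak, retest in triplicate, sequence and freeze.

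If the top isn't bright enough, try a high-copy backbone, watching for slow growth and white escape colonies. Clone a weak promoter alongside using equal DNA, since very strong ones can prevent colonies forming, leaving only dimmer survivors. If the strong version repeatedly gives far fewer colonies, go back to lower copy, as a weaker RBS may not rescue it. Defined Anderson promoters can fill any gaps.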